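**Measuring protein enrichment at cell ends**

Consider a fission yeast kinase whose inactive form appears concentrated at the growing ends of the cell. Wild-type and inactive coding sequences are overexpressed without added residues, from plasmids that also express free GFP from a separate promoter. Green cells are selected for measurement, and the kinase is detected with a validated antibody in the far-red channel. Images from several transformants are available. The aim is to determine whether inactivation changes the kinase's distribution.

Begin by establishing what is attached to the protein. When an overproduced mutant is fused to a fluorescent protein, the two can together produce an accumulation that the wild-type fusion never shows. Replicate transformants cannot reveal this, and the comparison must be repeated with an unrelated monomeric tag. Here, GFP is a separate molecule that merely identifies cells carrying the plasmid. It cannot tether one kinase molecule to another, and the ordinary comparison is appropriate.

Choose cells of similar length and similar total kinase staining, and exclude saturated images. Plot far-red intensity along the long axis. Place regions of fixed size at the growing end and along the side, then calculate enrichment from their means:

Enrichment = (end − background)/(side − background)

An even distribution gives a value close to one. Average the cells within each transformant, and compare the genotype difference with the variation among those averages. Consistently greater enrichment supports the conclusion that inactivation redistributes the overexpressed kinase. Experiments on its delivery, retention and removal can follow directly.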